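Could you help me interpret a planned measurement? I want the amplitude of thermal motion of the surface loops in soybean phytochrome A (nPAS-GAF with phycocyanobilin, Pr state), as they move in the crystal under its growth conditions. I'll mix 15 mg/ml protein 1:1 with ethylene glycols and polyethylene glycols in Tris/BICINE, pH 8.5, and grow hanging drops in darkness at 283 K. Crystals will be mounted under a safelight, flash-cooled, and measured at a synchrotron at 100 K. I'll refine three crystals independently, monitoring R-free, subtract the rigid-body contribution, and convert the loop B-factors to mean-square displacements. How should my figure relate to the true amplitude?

Reading B-factors as motion, through B = 8π²⟨u²⟩ along one direction, works best for well-ordered small-molecule crystals. It assumes that atoms vibrate in single, nearly harmonic wells, that every unit cell is alike, and that the measurement is made at the temperature of interest. Protein surface loops instead move among many shallow conformations in liquid solvent, and these will be measured 183 K below their growth temperature.

Cooling need not visibly damage the protein to matter. The glycols should limit ice formation, and gross distortion is unlikely, but even perfect vitrification changes the motion. Harmonic mean-square displacement falls to roughly a third between 283 and 100 K, while the larger, solvent-coupled movements largely stop near 200 K. Some of that conformational spread is trapped and still contributes to B, so the loss will usually be less than these changes suggest. However, fast-moving loops can settle into favoured conformations during cooling, and lattice contraction can tighten their contacts.

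Static differences between unit cells push the other way, since diffraction cannot distinguish them from movement. They could outweigh the loss in individual loops, and nothing makes the two errors cancel. Rigid-body subtraction does not remove local static disorder and can absorb some real loop motion. Three crystals may agree well, with good R-free values, while sharing these biases.

The figure will therefore describe mostly frozen-in disorder plus residual vibration at 100 K. It will most likely underestimate the mobile loops' amplitude at 283 K, by a loop-dependent amount that permits neither a simple correction nor a strict lower bound. The better measurement is at 283 K, in darkness, on crystals kept hydrated with mother liquor, using low doses spread across several crystals. Multiconformer or ensemble refinement will then estimate the relevant spread, although that will still include some static disorder.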